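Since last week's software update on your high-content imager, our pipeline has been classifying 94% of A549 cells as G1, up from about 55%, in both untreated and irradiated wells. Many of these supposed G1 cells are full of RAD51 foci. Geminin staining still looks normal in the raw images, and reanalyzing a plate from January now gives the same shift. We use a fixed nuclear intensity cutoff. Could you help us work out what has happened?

Most likely the update changed the intensity values reaching your classifier, so geminin-positive cells now fall below the fixed cutoff. The January plate points to image import or analysis, since its pixels predate the update, and the RAD51-rich cells are almost certainly misclassified S/G2.

Compare old and new per-nucleus geminin values for one January well, then check these in order:

1. If values differ by a constant factor, the scaling has changed, such as 12-bit data being read as 16-bit. Restore the import setting or convert the cutoff.
2. If they differ by an offset or by position in the field, look for new background subtraction or flat-field correction, and restore the earlier settings.
3. If they barely correlate, check the channel assignment and which intensity feature is being measured.
4. If nuclear areas have changed too, overlay the masks and restore the segmentation settings, since larger masks dilute mean intensity.

If the values are identical, check whether the cutoff itself was reset.

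Should that not resolve it, analyze the raw TIFFs in CellProfiler, and send us both exports so we can raise it with the vendor. Longer term, set the cutoff per plate from the valley in the untreated wells' log geminin histogram. Confirm January returns to about 55% G1, then rerun everything analyzed since the update. You shouldn't need to restain.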